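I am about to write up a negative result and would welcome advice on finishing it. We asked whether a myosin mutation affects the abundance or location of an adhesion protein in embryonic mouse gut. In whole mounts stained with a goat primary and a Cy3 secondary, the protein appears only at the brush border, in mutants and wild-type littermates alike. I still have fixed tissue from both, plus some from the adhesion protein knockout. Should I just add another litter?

Another litter stained this way would share the same blind spot. The protein has to cross the cell to reach the brush border, yet you detect none inside normal cells. The mutant could have lost most of that pool while still accumulating a bright border. Your priority is to make the wild-type cytoplasm visible, using enzymatic amplification.

Divide the tissue. Keep Cy3 for judging the border, and take the remainder through this sequence once the primary has bound.

On the first day, give five 30-minute washes in PBS containing 0.01% Tween-20. Refix for 20 minutes with 4% paraformaldehyde, rinse and block again. Leave the pieces overnight at 4°C in 1:250 biotinylated anti-goat antibody.

Next day, repeat those five washes. Let the Vectastain Elite ABC avidin and biotinylated peroxidase stand together for 20 minutes, both at 1:100 in block without azide, which inhibits the enzyme. Give the tissue 25 minutes in this mixture, followed by four or more 5-minute washes. Add fluorescent tyramide at 1:50 in prewarmed amplification buffer for 20 minutes. End the reaction in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, changing this buffer several times. Mount in antifade and image the full cell depth in roughly 0.8 µm confocal slices.

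Before committing mutants, find an antibody dilution and development time that lift wild-type cytoplasm clearly above background, short of a plateau. Use those for everything. Gut can contain endogenous biotin and peroxidase, so include a no-primary sample, which also exposes secondary binding. Trust the cytoplasmic signal only if it falls in the knockout.

Report border and cytoplasm separately, describing amplified differences in relative terms because the reaction is nonlinear. Do not expect crisp vesicles. This approach has little validation across tissues, so inspect the two stains side by side before deciding what to write.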